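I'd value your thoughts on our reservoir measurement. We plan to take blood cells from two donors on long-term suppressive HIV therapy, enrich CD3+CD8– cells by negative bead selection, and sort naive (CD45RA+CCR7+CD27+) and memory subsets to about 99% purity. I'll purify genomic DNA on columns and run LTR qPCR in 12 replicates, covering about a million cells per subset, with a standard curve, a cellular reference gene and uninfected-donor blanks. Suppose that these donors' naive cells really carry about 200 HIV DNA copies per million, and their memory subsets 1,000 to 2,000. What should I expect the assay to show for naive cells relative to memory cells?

The main concern is that memory cells, being more heavily infected, could supply the signal in the naive fraction. At 99% purity, a million sorted naive cells contain at most about 10,000 memory cells. At 1,000 to 2,000 copies per million, these contribute 10 to 20 copies, against about 200 from the naive cells themselves. To supply half the measured signal, contamination would have to reach roughly 10 to 20%, or the contaminants would have to be about ten times more heavily infected than the memory subsets. Stem-cell memory cells do share the naive markers and would escape the purity check, but they usually make up only a few percent of that gate. At memory-like infection levels, they would add a few tens of copies, which would not change the comparison.

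Sensitivity is the other consideration. A million cells divided among 12 wells gives about 83,000 cells, or roughly 0.5 µg of DNA, per reaction, which is a workable load. Each naive well should contain about 17 copies and each memory well about 80 to 170. Sampling error on 200 total copies is about 7%, and even losing half the DNA on the column would leave nearly every well positive, with the reference gene correcting for recovery. Calibration errors, such as counting both LTRs of a provirus, would affect the subsets similarly and largely cancel in the ratio.

The assay should therefore show clearly detectable HIV DNA in naive cells, at about 200 copies per million or slightly more, which is roughly five- to tenfold below the memory subsets. The uninfected blanks should be negative, and mis-sorted cells should account for only about 5 to 10% of the naive signal. These figures describe total HIV DNA, including defective genomes, so they do not give the size of the replication-competent reservoir.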